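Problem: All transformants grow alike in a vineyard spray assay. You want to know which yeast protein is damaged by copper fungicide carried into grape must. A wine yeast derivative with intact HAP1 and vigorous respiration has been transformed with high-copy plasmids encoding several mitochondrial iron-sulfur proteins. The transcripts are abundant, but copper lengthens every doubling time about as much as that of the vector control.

Extra copies of a protein speed growth only when its activity is limiting. A vigorous strain may have enough in reserve that even a true target gives no benefit, so adding more candidates to this screen could just add false negatives.

Remedy: Change the host first. Move the plasmids into BY4741, whose respiratory regulator Hap1 is defective. Extra ferredoxin protects this strain from copper, whereas functional Hap1 can hide the effect. Leave SOD2 and the methionine sulfoxide reductases intact, because losing them can reverse or erase protection.

In minimal glucose medium, find a dose that clearly slows the vector control without arresting it. Compare growth rates, ln(2)/doubling time, with and without copper in at least three independent experiments. Confirm hits by measuring copper-dependent loss of iron-55 from the immunoprecipitated protein.

If you must keep the wine strain, test partial loss-of-function alleles at a dose the parent barely notices.

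The host effect is known only for ferredoxin and copper in laboratory strains, and its mechanism is unproven. Pilot ferredoxin in both backgrounds before moving everything.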